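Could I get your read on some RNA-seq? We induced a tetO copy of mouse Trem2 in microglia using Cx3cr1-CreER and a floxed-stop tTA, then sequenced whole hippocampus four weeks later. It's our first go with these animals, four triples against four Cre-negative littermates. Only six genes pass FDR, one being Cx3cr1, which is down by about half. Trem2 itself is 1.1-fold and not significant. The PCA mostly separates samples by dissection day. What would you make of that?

I suspect induction was weak or failed. The halved Cx3cr1 is expected, because the common CreER knock-ins replace one copy. It supports your genotypes but says nothing about recombination.

Trem2 is the informative result. Microglia supply nearly all hippocampal Trem2, so tripling it in those cells should roughly triple it in bulk tissue too. Dilution could, however, hide downstream changes in widely expressed genes.

First, check that transgene reads were counted, since a codon-optimized copy may not align. Add the construct and tTA to your reference and look for reads unique to them. Refit with dissection day as a covariate, provided both genotypes span the days, and inspect Trem2's confidence interval. Also check the tamoxifen records and that the diet was doxycycline-free.

Zero expression is a real possibility, because a floxed-stop tTA line that works well with reporters can fail outright in a new cross. So next, sort microglia from two or three induced triples and controls, and measure stop excision, tTA RNA and transgene RNA. No excision calls for better tamoxifen induction, excision without tTA for another tTA line, and tTA without transgene suggests a silent responder. If the RNA is there, confirm TREM2 protein. Choose any replacement tTA line by its performance in the closest complete cross and pilot it, since a stronger promoter is no guarantee.

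I wouldn't sequence more or conclude anything about Trem2 biology until that works. Then use sorted microglia, balance dissection days, and compare against tamoxifen-treated CreER/tTA littermates lacking the responder, since your other five hits could reflect Cx3cr1 dosage.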